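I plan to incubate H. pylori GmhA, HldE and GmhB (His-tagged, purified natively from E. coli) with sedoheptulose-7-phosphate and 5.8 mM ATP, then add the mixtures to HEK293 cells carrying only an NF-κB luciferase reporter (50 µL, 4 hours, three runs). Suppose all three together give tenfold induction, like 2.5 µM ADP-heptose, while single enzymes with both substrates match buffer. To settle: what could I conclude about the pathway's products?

The obvious reading is that the three enzymes together convert sedoheptulose-7-phosphate into an NF-κB activator. GmhA isomerises the sugar, HldE phosphorylates it to heptose-1,7-bisphosphate, GmhB removes the 7-phosphate, and HldE then adenylylates it. With no HldD epimerase added, the expected product is ADP-D-glycero-β-D-manno-heptose, which cells sense through ALPK1 and TIFA.

What could undo this is activity carried in with the reagents. Proteins purified from E. coli can bring endotoxin, flagellin or bacterial heptose metabolites, and millimolar ATP can stimulate purinergic receptors. However, HEK293 cells lack functional TLR4 signalling, and each single-enzyme control contains its protein preparation plus both substrates. An active contaminant or ATP itself should therefore have raised those wells too. Provided each enzyme is used at the same amount throughout, three baseline-level contributions are very unlikely to add up to tenfold induction.

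The straightforward reading holds: the combined enzymes make a product that activates NF-κB when supplied outside the cells, without transfection or a bacterial secretion system. ADP-heptose is the likeliest candidate, since the phosphorylated intermediates are much less potent when added to medium. Matching the 2.5 µM standard shows comparable activity at the dose tested, while naming and quantifying the product would take LC-MS. I can conclude that the reconstituted pathway yields an NF-κB-activating metabolite, most probably ADP-heptose, that no single enzyme makes in detectably active amounts.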